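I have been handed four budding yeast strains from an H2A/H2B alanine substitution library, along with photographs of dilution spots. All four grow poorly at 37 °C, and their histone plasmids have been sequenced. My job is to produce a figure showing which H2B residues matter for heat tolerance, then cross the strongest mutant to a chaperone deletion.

What do these photographs establish? They show that four stocks dislike heat. Spotting them again would carry along anything else in their genomes, and plasmid sequencing cannot see that.

Strains from H3/H4 libraries can turn diploid yet still mate, and their phenotypes can fade or intensify on reconstruction. I don't know how often that happens in this collection, so I will check directly.

First I will run DNA-stained cells through the cytometer with known haploids and diploids. An unnoticed diploid would give me a triploid cross, and I might blame the dead spores on the chaperone deletion.

The figure depends most on remaking the mutants. Shuffling the plasmids into a clean host would be fast, but extra copies could conceal a real defect. I will therefore integrate each allele in a fresh haploid, remove the other H2A-H2B source, and make a matching wild type. After confirming sequence and ploidy, I will freeze several independent isolates and spot them at 30 °C and 37 °C.

A residue enters the figure when its sensitivity returns and follows the allele through a cross.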